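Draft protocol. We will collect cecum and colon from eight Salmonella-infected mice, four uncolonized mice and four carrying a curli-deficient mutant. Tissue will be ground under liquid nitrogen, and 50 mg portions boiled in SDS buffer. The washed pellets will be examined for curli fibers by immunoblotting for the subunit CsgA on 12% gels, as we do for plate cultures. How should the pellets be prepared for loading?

Comments. Antibody cross-reaction with gut proteins is the obvious concern, but your uncolonized and mutant groups will expose that.

I would think harder about asking a reagent to reach something embedded, when your experience comes from exposed material. Whatever the reagent fails to reach goes uncounted. A greasy inhibitor, for instance, can seem feeble against a transporter set in one lipid mixture and potent in another, possibly because it enters the first membrane poorly.

Your fibers must be taken apart by formic acid before they can enter a gel, and tissue debris may shield them. That explanation is unproven, but the single treatment used for cultures can leave essentially all detectable tissue curli in the well. You would score a positive mouse as negative. Three successive rounds release CsgA, so add these steps:

1. In a fume hood, disperse each pellet in 500 µL of 90% formic acid.
2. Freeze at −80°C for 1 hour, then lyophilize for 24 hours in acid-compatible equipment.
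3. Repeat both steps twice with fresh acid.
4. Resuspend in 50 µL of SDS sample buffer, spin, and load 20 µL immediately without boiling.
5. Transfer with the wells attached. Look for monomer at 15–17 kDa and dimer at twice that, and give further rounds to any sample with signal only in its well.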